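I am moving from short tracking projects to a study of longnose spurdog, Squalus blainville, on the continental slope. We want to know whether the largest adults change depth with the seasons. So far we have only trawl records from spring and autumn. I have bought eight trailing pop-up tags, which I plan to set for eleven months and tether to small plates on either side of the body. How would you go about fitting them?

Most people would begin by wiring the plates through the muscle toward the back of the first dorsal fin, well away from the spine. In common spurdog that can look sound for half a year, yet the muscle is thin and the wires slowly travel through it, probably because of drag. The whole assembly can come off at around six or seven months. I would therefore anchor your front wire in the cartilage at the foot of the spine.

Start ashore by dissecting a specimen of your target size. Nobody has established an exact depth, so you need to see where the cartilage lies and how much room there is above the vertebral column. The approach rests on sparse evidence from pregnant common spurdog. It has not been tested on your species, on smaller sharks or past a year. Yours will probably be smaller, so also confirm that they can reasonably tow this tag.

For each fish, bring two plastic plates of roughly 45 × 10 × 2 mm, backed with 3 mm silicone pads. Use 0.8 mm stainless steel wire to join them and 1 mm braided nylon for the harness.

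On deck, hold the plates on opposite flanks below the fin and slide them forward until their leading holes overlie the base of the spine. Drive a hollow needle straight across through the cartilage there, missing the hard spine and the vertebrae below. It should feel firmer than muscle. Insert a parallel needle one hole spacing further back, through the muscle beneath the fin. Thread the wires and fasten the plates. Allow enough harness for the tag to stream clear of the fin, with little spare to snag.

Afterwards, sort short records by cause and collect whatever tags you can. Early arrivals at the surface with plates and harness attached point to pull-through. Look for shifted wires on any fish caught again, and judge retention over the full eleven months.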